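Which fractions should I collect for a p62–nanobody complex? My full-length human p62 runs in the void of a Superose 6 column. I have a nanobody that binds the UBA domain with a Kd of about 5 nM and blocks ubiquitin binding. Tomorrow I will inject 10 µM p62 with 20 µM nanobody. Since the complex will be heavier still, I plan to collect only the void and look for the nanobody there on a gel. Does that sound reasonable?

Your p62 is in the void because it is a polymer, so its position depends far more on how many subunits stay together than on the 13 kDa each nanobody adds. A tight, ubiquitin-competitive UBA nanobody can disrupt that polymer, even though assembly runs through the PB1 domain at the other end. Plan for substantially later elution. If you collect only the void, you could send the complex to waste and conclude that nothing bound.

1. First run wild-type p62 alone and the oligomerization-defective K7A/D69A mutant. They mark the two ends of the likely shift. Do not calculate the position from globular standards, because p62 has long disordered regions.
2. Hold p62 at 10 µM subunits and try 2.5, 5, 10 and 20 µM nanobody. The last leaves roughly 10 µM free before injection, far above your Kd. Run the nanobody alone as well.
3. Collect everything from the void through the free-nanobody peak. Load the fractions at and just ahead of the mutant's position on your gel first, since that is where disassembled p62 carrying nanobody should be.
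4. Check that any p62 lost from the void returns later at full length, together with nanobody. Poor recovery suggests precipitation, and shorter bands suggest proteolysis. Matching the mutant does not prove that the protein is monomeric.
5. Count large particles by negative-stain electron microscopy, with and without nanobody. In cells expressing it, count p62 puncta with and without bafilomycin A1. A drop that survives the blockade argues against faster clearance, although blocking ubiquitin binding could also reduce puncta.

This behavior is known for just one nanobody and its mechanism is unclear, so yours may leave the polymer intact. Full collection covers both outcomes. If it does disrupt, be aware that a degrader made from it may work only on cargo that is already densely clustered.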